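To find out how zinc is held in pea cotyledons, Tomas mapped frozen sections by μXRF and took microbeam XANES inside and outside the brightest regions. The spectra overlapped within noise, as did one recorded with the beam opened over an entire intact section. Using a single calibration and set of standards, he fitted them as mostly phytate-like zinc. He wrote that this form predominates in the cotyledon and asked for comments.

Tomas's conclusion is sound, and he can keep it.

Similar spectra inside and outside bright regions can mislead when they are the only evidence. A small beam needs a fair amount of metal to produce a clean spectrum, so the outside points may be moderately loaded themselves. A large, dilute pool with another ligand can then go unnoticed, and it shows up as a difference between the hotspots and the bulk tissue.

Here, the spectrum from the entire section already supplies that comparison. It includes the dilute tissue in proportion to the zinc it holds, and it matches the microbeam spectra. If most of the zinc were in a spectrally different form, they would not overlap. The section was also frozen and intact, so grinding cannot have altered the binding.

He should go ahead with the ordinary write-up, showing the overlaid spectra, listing the standards and giving the fitted fractions with their uncertainties. There is no need to spend more beamtime on faint pixels or to restrict the claim to the spots he measured.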